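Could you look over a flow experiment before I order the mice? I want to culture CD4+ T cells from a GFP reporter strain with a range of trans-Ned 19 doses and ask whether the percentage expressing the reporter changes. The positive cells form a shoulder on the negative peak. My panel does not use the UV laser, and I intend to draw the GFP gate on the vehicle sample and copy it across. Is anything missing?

You are missing cells without the reporter. Trans-Ned 19 raises the GFP-channel signal of mouse CD4+ T cells even in a panel that uses no UV. The light may come from the compound itself or from increased autofluorescence in treated cells. With a shoulder like yours, many negatives sit just under the gate, and each one that moves over it is recorded as expressing GFP.

Begin by culturing non-reporter cells with vehicle and with your highest dose, using the same timing, staining and instrument settings as in the main experiment. Copy the vehicle gate to both. If neither the peak position nor the fraction in the gate changes, your original plan stands.

Otherwise, I would try gating dose by dose. Treat non-reporter cells with every concentration in the series, place a boundary on each by the same rule, and transfer it only to the corresponding reporter sample. Keep the UV laser and BUV395 channel out of use, and take seriously any increase that survives.

Add non-reporter littermates to your order, enough to cover the whole series.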